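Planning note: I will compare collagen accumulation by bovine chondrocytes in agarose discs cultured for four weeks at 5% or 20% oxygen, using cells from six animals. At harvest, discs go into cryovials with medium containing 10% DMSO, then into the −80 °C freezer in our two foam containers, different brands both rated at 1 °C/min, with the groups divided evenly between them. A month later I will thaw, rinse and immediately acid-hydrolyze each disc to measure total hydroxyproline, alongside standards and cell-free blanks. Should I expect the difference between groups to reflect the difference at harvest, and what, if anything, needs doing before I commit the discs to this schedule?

We need the hydroxyproline in each disc to survive from harvest to assay, which asks much less than keeping its cells alive. Freezing may rupture cells and crack agarose, but it does not destroy hydroxyproline, and we hydrolyze the whole disc anyway. Any difference between the foam containers should therefore matter little, and dividing the groups evenly keeps it separate from the oxygen effect.

Could the amount change after harvest? DMSO and exposure to room air can both alter chondrocyte behavior, but the cells have only a short period of cooling to set against four weeks of accumulation. Synthesis and proteolysis effectively stop at −80 °C, and immediate hydrolysis gives released enzymes almost no time after thawing. Rinsing may remove a little soluble collagen, while the deposited fibrillar network stays trapped in the gel. Cold 10% DMSO will not dissolve that network.

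Next we consider what enters the acid with the collagen. Residual DMSO can oxidize susceptible amino acids during hydrolysis, chiefly the sulfur-containing and some aromatic ones, and could consume chloramine-T if we use the usual colorimetric assay. But rinsing, dilution into acid and the usual drying or further dilution should leave little relative to the excess reagent, with the same exposure in both groups. Medium contributes little hydroxyproline after rinsing, and the cell-free blanks account for that background. Agarose browns in hot acid and can add color, but it is present equally in both groups and in the blanks. None of these offers a plausible way to create or erase a substantial difference between oxygen levels.

We can expect the measured difference to reflect the difference at harvest, with little risk of distortion from storage. The discs can go onto this schedule as written, and we compare the two oxygen conditions within each of the six animals.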